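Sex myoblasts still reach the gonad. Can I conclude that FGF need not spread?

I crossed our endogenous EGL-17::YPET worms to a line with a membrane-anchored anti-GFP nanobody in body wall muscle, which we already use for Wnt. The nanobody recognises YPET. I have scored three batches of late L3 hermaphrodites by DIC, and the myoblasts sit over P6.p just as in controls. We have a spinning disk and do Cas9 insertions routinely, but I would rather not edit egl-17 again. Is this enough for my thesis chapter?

**Best answer**

Not yet, because you have not shown that the muscle catches anything. That trap, Morphotrap, works for Wnt but fails to capture visible EGL-17::YPET despite the compatible tag. Nobody knows why. Your myoblasts may have a normal FGF supply, so image the muscles, and if they are bare, use the ligand's own receptor as the sink.

1. Choose EGL-15(5A). The 5B isoform serves the other FGF, LET-756.
2. Build Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, which marks muscle membranes with a separately translated protein.
3. Insert one copy at a safe harbour using Cas9 and a self-excising cassette. Cross in your tagged ligand and Phlh-8>2x mTurquoise2::PH to outline the myoblasts.
4. Confirm capture before interpreting any phenotype. On the spinning disk, ligand should appear on muscles near the source only when the sink is present. Remove gut autofluorescence by subtracting a channel excited at 445 nm and collected near 642 nm. Capture is established for mNeonGreen-tagged ligand, so YPET needs this check.
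5. Score both myoblasts after migration should have ended, staging by the gonad or vulva. Normal cells centre over the uterine cells and P6.p. Expect about half to be misplaced, mostly too far posterior and occasionally dorsally or ventrally.
6. Measure ligand within each myoblast outline in a z-projection, ideally with a photon-counting camera. Use only correctly positioned cells in both strains, since distance from the source itself affects uptake. Compare matched stages with a Mann–Whitney test, expecting reductions at both the one-cell and eight-cell stages.

Depletion is partial and a little ligand can suffice, so cells that arrive do not show that spreading is unnecessary. Also inspect the muscles, because an intact receptor might signal or bind other ligands. If you later need to abolish dispersal, tether EGL-17 to the membrane, although that means editing the locus.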